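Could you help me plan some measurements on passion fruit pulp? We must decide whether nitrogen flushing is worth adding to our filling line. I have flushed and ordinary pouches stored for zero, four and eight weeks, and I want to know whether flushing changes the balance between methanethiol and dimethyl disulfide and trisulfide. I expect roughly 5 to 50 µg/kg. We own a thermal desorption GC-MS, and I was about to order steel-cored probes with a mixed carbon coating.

Change that order, because the sampler matters most here. Steel-cored probes can return no methanethiol despite a carbon coating, and they may boost polysulfide peaks. Either error would distort the balance behind your decision. Buy thin-film SPME devices for surface area and glass-jacketed PDMS stir bars for capacity. Use one of each per vial, as a second bar is unlikely to help.

1. Condition them under nitrogen at 230 °C for an hour initially and for three hours between uses.
2. Weigh 3 g of pulp into a 20 mL vial, add internal standard, and seal with both devices hanging above the pulp at a consistent depth.
3. Allow 150 minutes at 40 °C. Leave the pulp still, which is an untested precaution against oxidation.
4. Load both into one tube and desorb splitless at 50 mL/min. Start with 1.5 minutes at 30 °C, climb at 100 °C/min to 240 °C, and hold for five minutes.
5. Collect on Tenax TA at −10 °C, then heat the trap to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings work but are not optimized.

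Validate before opening your stored pouches. Support is limited, rests mainly on spiked samples and is mixed across labs, so check your own film and detector. Try extractions from 60 to 180 minutes, stopping when signals plateau or precision deteriorates. Then add only methanethiol, near 10 µg/kg, and look for its peak and any growth in the other two. High spikes can hide losses, and mixed spikes hide conversion.

Calibrate in pulp, expecting the thiol to respond about 70 to 100 times more weakly. Take detection and quantitation limits as 3σ/S and 10σ/S, using the lowest standard's response standard deviation, σ, and the slope, S. Verify anything below 5 µg/kg with spikes. Finally, compare the calibrated concentrations between pouch types at each storage time to judge what flushing changes.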